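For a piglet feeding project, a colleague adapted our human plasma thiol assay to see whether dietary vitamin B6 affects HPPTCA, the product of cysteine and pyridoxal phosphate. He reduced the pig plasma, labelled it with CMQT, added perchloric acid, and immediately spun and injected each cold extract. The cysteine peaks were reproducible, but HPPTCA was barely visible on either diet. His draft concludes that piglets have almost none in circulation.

These runs cannot support that conclusion, because he injected when HPPTCA labelling had scarcely begun. Spare CMQT reacts with it over some five hours following acidification, giving a stable product. Good cysteine peaks offer no reassurance, as they are complete within minutes. He should prepare new aliquots and calibrators, keep them acidic at room temperature for five hours with the CMQT left in, and only then spin and inject. Pig plasma may behave differently, so he should first locate the plateau by running one spiked extract hourly and again next day.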